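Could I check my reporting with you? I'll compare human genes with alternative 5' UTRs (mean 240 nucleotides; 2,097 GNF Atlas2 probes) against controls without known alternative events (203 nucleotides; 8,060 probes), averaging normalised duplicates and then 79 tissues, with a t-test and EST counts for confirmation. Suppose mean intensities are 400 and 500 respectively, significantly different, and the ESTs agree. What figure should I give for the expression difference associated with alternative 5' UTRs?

If the reported difference were misleading despite agreement between arrays and ESTs, the cause would most likely lie in something both share, namely the choice of gene sets.

One candidate is the unmatched 5' UTR length, since highly expressed genes tend to be compact. However, 240 versus 203 nucleotides is only an 18% difference. To explain a 20% fall in intensity, expression would have to decline more steeply than in inverse proportion to UTR length. The actual relationship is weak, and 37 nucleotides is small beside the spread of lengths within either set. Length might contribute a few percent, but is unlikely to account for the gap. It also would not invalidate a descriptive association.

Another candidate is ascertainment. Alternative isoforms are more readily discovered in abundant, heavily sequenced transcripts, so some weakly expressed genes will be misclassified as controls. That tends to make the alternative set look more highly expressed, which is opposite to the observed result. Probes missing some isoforms could lower its signal, but these arrays mainly target 3' sequence, usually shared among 5' variants, and the EST agreement argues against a probe artefact.

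The figure to report is therefore 20% lower mean expression in genes with alternative 5' UTRs, or a ratio of 0.80, from 400 versus 500 normalised intensity units averaged over 79 tissues. It should be described as an association in transcript abundance, relative to genes without known alternative events, with the ESTs supporting its direction.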